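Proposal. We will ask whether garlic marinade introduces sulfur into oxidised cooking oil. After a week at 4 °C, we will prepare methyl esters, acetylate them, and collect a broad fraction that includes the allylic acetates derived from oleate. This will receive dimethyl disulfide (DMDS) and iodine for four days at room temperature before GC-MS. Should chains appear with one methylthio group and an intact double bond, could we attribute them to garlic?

Review. My concern is that the detection chemistry has access to more than its intended target. A labelling step that also breaks or exchanges groups delivers new molecules, which are easily credited to the sample. Protein chemists meet this when sulfur-linked pairs of subunits appear as labelled single subunits, probably because labelling severs the bridge.

Your fragile group is the acetate beside the double bond, and DMDS is itself a sulfur donor. Oxygenated chains will be undercounted, and you would find apparent garlic products in oxidised oil that had never met garlic.

With iodine at room temperature, allylic acetates become mainly pairs of isomeric mono(methylthio) alkenes, exactly what you propose to seek. Expect around 60% after four days, at mass 342 for these chains, while the tris(methylthio) products at 436 stay minor. Leaving the alcohols free favours normal bis(methylthio) adducts, but still produces some thioethers, and these predominate after acid hydrolysis.

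Please search for the sulfur compounds in a portion that receives no DMDS, alongside oil stored without garlic. Also carry a pure allylic acetate through the full procedure to identify the reagent's products. Attribute to the marinade only compounds that appear without DMDS and depend on garlic.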